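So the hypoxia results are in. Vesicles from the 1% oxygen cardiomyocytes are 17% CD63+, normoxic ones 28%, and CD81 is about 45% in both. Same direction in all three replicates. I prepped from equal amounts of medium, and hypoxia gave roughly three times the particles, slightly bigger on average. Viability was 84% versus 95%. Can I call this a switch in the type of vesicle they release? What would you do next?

Not yet. You have a reproducible drop in the CD63-positive fraction, but if you stained equal volumes, the hypoxic reactions also held three times the particles. I'd exclude that first. Steady CD81 doesn't settle it, because CD63 can be undercounted in a small, crowded reaction while CD81 stains normally.

Restain your existing preps at matched particle numbers in the same volume, and include a threefold lower input of each. If you stain in a small volume, also try 100 µL at the same antibody concentration, since extra antibody alone may not reveal incomplete labeling. If hypoxic CD63 climbs towards the normoxic value, it was staining, and you should retitrate. If the gap holds at both inputs and with more volume and antibody, I'd believe it. Keep event rates similar, confirm that counts fall with dilution, and include antibody-only and detergent controls.

Even then, it may be extra release rather than a switch. If your flow counts track the particle counts, 17% of three times as many is about 1.8 times as many CD63-positive vesicles, while CD81-positive ones have tripled. That would fit increased release overall, weighted towards CD63-poor vesicles. Report positive events per producing cell alongside the percentages, and compare CD63 intensity within matched size gates, since a dimmer population can slip below the cutoff.

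The other concern is cell death. Going from 5% to 16% dead is also about threefold, and dying cells shed plenty of larger particles. Unchanged CD81 argues against simple dilution by marker-free debris, but doesn't exclude vesicles from dying cells. Repeat with a shorter exposure or 2 to 3% oxygen, aiming for viability above 90% in both arms, and confirm HIF-1α induction, lysing quickly because it disappears within minutes in air. Measure LDH release and blot the preps for calnexin and histones.

If the difference survives, co-stain CD63 with CD81 and CD9, and blot for syntenin and annexin A1. Claiming a different route of release would also need a perturbation such as Rab27a knockdown. For now, I'd write that hypoxia increased particle yield and lowered the fraction detected as CD63-positive, with a modest loss of viability.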